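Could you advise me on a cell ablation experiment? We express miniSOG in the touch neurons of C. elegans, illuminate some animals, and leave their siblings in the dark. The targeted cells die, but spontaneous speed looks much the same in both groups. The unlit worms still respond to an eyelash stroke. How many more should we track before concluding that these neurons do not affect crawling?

Both of your groups carry miniSOG. Its expression in touch neurons can impair crawling without light, so they may match because both are defective. More worms would not remove that bias. The eyelash test cannot exclude it either, since sluggish animals can still respond to most touches.

Put your effort into comparing dark carriers with background-matched noncarriers. Use hermaphrodites on food, where the lethargy shows, and shield them from vibration, stray light, and temperature changes. Let them settle for 30 minutes, then record for 15. Run illuminated animals of both genotypes alongside, plus a mec-4 loss-of-function mutant to show that you can detect slowing.

First estimate dark carrier minus dark noncarrier speed, with a confidence interval accounting for plate and day. If carriers are already slow, your null is inconclusive, and you should try an independent or lower-expression line. If both carrier groups match noncarriers while the mutant lags, the null is informative.

Experience with this dark defect varies between labs, so let your own strain's baseline decide.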